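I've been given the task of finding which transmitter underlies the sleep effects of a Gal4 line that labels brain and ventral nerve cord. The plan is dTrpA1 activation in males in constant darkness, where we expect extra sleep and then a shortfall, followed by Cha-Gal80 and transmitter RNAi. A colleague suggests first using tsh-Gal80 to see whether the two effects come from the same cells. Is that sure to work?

Yes, it works for at least one sleep-promoting driver in males in constant darkness. Cord expression is suppressed, marked induction survives and the later shortfall goes away. I can't promise that outcome for our line, but it is the right test.

I can't substitute Cha-Gal80. With that same driver it largely removes both phases. If I saw that alone, I might write up a single cholinergic population that induces sleep and triggers rebound, even though the phases depend on different cells. Parental controls would not correct me.

Here is my order of work.

First, I'll make driver plus dTrpA1 males with and without tsh-Gal80, with parental controls for each.

Second, I'll image a GFP reporter in brains and cords from both backgrounds without changing the confocal settings. I need to see cord suppression and a preserved brain pattern.

Third, I'll record everything side by side through one baseline day at 22°C, 24 hours at 29°C and one recovery day at 22°C.

Fourth, I'll subtract each fly's baseline from each later day, express those changes relative to its controls, and directly compare the two backgrounds phase by phase.

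Fifth, I'll check that induction is comparable before interpreting the shortfall. I'll look at bout lengths too, because shorter or shallower induced sleep could conceivably hide a true rebound.

If the shortfall is unchanged, it doesn't need cord expression, and homeostasis stays on the table without being demonstrated. If it shrinks, tsh-Gal80-sensitive cells contribute, and I can't offer it as evidence that our brain neurons engage homeostasis. Neither outcome names individual cells or a transmitter.

I'll therefore do this cross before the RNAi. If the phases separate, I'll look for the sleep-inducing transmitter in the tsh-Gal80 background and treat the shortfall as a second search.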